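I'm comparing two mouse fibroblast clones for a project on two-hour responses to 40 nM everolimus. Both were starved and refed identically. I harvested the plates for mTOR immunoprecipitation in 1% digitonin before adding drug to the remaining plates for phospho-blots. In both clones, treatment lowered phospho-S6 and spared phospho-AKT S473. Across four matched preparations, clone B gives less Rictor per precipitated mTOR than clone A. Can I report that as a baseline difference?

Yes, you can. Everolimus complicates Rictor measurements when the precipitated material has been exposed to it, because even two hours can reduce recovery without changing phospho-AKT. Your immunoprecipitation plates were harvested before dosing, so the drug cannot have caused this difference.

Go ahead with the ordinary comparison. Divide clone B's Rictor-to-mTOR ratio by clone A's within each preparation, and report the average with its uncertainty. Show the input lanes as usual, so readers can see whether clone B simply contains less Rictor.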